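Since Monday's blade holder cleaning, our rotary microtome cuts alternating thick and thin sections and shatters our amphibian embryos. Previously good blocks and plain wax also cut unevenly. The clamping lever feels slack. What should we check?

Most likely the blade isn't being clamped firmly because the holder was reassembled slightly wrong. Lock the handwheel and remove the blade first.

1. Take off the pressure plate and clear any wax or debris behind it.
2. Refit the plate and lever against the manual's diagram, looking for a missing spring or washer. Adjust the clamping screw, if fitted, until the lever closes firmly and grips a fresh blade evenly.
3. Lock the holder base, lateral slide and specimen clamp, and check that nothing rocks.
4. Restore the previous clearance angle, often about 5 degrees, since too shallow an angle also gives thick and thin sections.

Get an even ribbon from plain wax before risking more embryos. If the lever stays slack, borrow a holder and have yours serviced for a worn cam or bent plate.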